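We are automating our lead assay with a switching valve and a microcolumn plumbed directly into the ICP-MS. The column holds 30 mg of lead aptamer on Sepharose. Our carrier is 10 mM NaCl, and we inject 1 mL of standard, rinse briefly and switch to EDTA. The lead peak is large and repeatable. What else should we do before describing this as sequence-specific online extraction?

Most people would keep the carrier weak and validate from peak area, but that area includes lead held without any recognition. Dilute NaCl lets DNA sorbents capture divalent metals generally, whether in a hand-run cartridge or behind a valve.

The essential change is to make both carrier and samples in 5 mM MgCl₂ alone, checked at pH 6.0. Cool the column and solutions to 4 °C, then program 5 mL of conditioning, the 1 mL injection and a 5 mL rinse. For elution, return to room temperature and deliver three 250 µL plugs of 1 mM EDTA (pH 6.0), parking each on the column for seven minutes because release is slow.

Inject lead, cadmium and cobalt together at 30 ng apiece, and repeat on a poly-T column. Quantify everything leaving both columns, including the stream normally sent to waste. Aim for lead recoveries near 80% on aptamer and 10% on poly-T, with the other metals mostly gone before EDTA arrives. Those are cartridge expectations, so confirm them at your flow rate and prolong the rinse if the control peak stays large.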